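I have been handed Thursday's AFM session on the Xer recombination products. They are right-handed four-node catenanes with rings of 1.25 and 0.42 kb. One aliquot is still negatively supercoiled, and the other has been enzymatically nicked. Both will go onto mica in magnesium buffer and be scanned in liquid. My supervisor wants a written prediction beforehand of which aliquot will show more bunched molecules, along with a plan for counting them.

Small supercoiled DNA loses most of its plectonemic crossings on Mg²⁺ mica, so I cannot count on supercoiling to compact anything. Meanwhile, right-handed linking induces positive writhe. A nicked large ring can fold into a positive loop inside the small ring, whereas negative supercoiling resists that fold.

I'll first image unlinked plasmids, nicked and supercoiled, in Thursday's buffer. If few plectonemes survive, my prediction is more bunching in the nicked aliquot. I'll tally shapes before dropping untraceable molecules. The mechanism is only plausible, so those tallies must test my prediction.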